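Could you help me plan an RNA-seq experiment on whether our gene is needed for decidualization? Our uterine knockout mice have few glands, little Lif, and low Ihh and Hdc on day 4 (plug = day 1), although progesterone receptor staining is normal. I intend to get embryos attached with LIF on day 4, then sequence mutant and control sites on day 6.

Settle the attachment time first. Low progesterone targets suggest slow priming, so these uteri may become receptive late. Day 4 LIF could fail, and any later sites would look defective simply because they are younger.

Compare mutant Ihh, Hdc, Fst and Ltf on days 4 and 5 with day 4 controls. If the first three recover and Ltf falls on day 5, inject 50 µg LIF intraperitoneally at 09:00 that day. Confirm attachment on day 6 with blue dye and COX2, alongside vehicle-treated mutants. The one-day lag rests on one line, so follow your markers.

Then sequence day 7 mutant sites against day 6 controls, matching time since attachment.

Low Bmp2 or Wnt4 could still reflect incomplete priming, so also induce diapause in both genotypes. Ovariectomize on the morning of day 4 and give 2 mg progesterone subcutaneously daily from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously plus 50 µg LIF. Check attachment on day 10 and sample on days 11 and 13. Differences that disappear point to inadequate priming rather than an absolute need for your gene.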